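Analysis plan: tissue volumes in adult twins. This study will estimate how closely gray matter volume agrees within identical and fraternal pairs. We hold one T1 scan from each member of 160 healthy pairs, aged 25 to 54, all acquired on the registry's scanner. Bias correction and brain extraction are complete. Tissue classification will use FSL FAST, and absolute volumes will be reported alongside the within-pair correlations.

Scans will first be segmented without priors. Within each ten-year age band, the resulting partial volume maps will be warped to a band template and averaged by tissue. These averages will be registered to each twin and supplied as priors for a second segmentation (`-A`, `-a`), remaining active through final classification (`-P`).

Standard MNI priors will be excluded from both passes. Even as starting values they can shift labels from gray toward white, and because the shift is shared across participants, cohort averages would retain part of it.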